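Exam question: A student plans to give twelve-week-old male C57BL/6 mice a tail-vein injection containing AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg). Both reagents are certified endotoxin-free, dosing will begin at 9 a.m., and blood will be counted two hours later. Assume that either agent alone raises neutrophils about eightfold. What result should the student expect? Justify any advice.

Model answer: Endotoxin could disturb neutrophil counts, but the certified reagents make that an unlikely problem. More important, the plan extrapolates from agents acting singly to agents acting concurrently. Such extrapolation can fail for harm as well as for benefit, because a body responding to one drug may react differently to another.

Predicting a count takes for granted that the mice will be alive at two hours, and they may not be. Co-injection of AMD3100 and intravenous CXCL1 at these doses can be rapidly lethal, even to wild types. This is an unexplained observation that can't be deduced from the receptors, and it may not hold everywhere, since laboratories' findings conflict.

The student should inject AMD3100 first and CXCL1 20 minutes afterwards, an arrangement that has been tolerated. The expected rise is then about 10- to 14-fold, which is roughly additive. A few mice should be tested first, under constant watch and with predefined humane endpoints, to confirm that they remain well and mobilize more than with either agent alone.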